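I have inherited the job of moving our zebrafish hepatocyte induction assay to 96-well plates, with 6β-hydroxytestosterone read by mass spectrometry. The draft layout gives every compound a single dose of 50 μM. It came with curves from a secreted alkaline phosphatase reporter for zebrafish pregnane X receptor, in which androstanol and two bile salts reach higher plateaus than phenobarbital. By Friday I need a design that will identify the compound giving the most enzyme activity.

What can I borrow from those curves? Their positions along the concentration axis should roughly carry over, but their heights may not. Liver cells might consume steroids and bile salts that persist around reporter cells, and a better detector would not change that.

So the single dose has to go. At 50 μM, androstanol is past its midpoint of roughly 20 μM, while phenobarbital is far below its own, near 0.9 mM. I would pick androstanol, when adequately dosed phenobarbital could give double the activity, even though fish have no constitutive androstane receptor.

I'll give each compound a dilution series around its reporter midpoint, extending phenobarbital to 3 mM, with vehicle and viability wells. After 48 hours I'll measure product per minute per milligram of protein and fit a Hill curve for baseline, plateau, midpoint and slope. Only the hepatocyte plateaus will decide my ranking.

My expectations rest on little evidence, and clearance is only a hypothesis. Since I have the spectrometer anyway, I'll compare parent compound in fresh and spent medium for any unexpectedly weak inducer.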